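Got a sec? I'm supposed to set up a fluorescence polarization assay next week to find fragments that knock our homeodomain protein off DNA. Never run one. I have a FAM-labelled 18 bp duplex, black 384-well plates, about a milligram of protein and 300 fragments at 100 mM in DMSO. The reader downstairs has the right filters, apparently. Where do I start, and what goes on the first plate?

Start with a protein titration, and save the fragments until you have a stable binding signal. Try 20 µL wells with 2 to 5 nM duplex in 20 mM HEPES pH 7.5, 100 mM NaCl, 1 mM DTT and 0.01% Triton X-100.

Put these on the first plate in triplicate:

- Include buffer blanks, DNA alone and free fluorescein for calibration (about 27 mP).
- Run 16 twofold protein dilutions from 2 µM to get the Kd.
- Repeat that series in 1% and 2% DMSO.
- Titrate unlabelled duplex against roughly 100 nM protein as your displacement control.

Spin the plate and read at 485/520 nm after 30 and 60 minutes. You want a plateau and ideally a rise of at least 50 mP. Homeodomains are small, so if the window is narrow, try a shorter duplex or a GST or MBP fusion.

On plate two, use enough protein for about 70% binding and run 16 wells each with and without excess unlabelled duplex. Once Z' exceeds 0.5, screen in duplicate at 1 mM (1% DMSO), with matching DMSO in the controls.

Save total intensity as well, since fluorescent, quenching or precipitating fragments produce false hits. Retest hits as dose responses and against DNA alone, then confirm by NMR or gel shift, because some will bind the DNA instead.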